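Finding similar mitochondria in a mouse's obstructed kidney and its unobstructed partner, a hasty reader would conclude that obstruction does little harm. But the partner can deteriorate too, possibly through circulating signals, and only sham-operated animals reveal this. Any comparison inherits the behaviour of its reference, however many times it is replicated.

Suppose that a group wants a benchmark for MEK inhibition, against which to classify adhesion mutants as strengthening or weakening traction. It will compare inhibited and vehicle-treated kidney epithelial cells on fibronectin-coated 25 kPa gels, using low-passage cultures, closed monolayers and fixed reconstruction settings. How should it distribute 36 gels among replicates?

Like the partner kidney, the vehicle monolayer is being accepted as normal without an outside comparison. What shifts it, however, is confluence, so the missing comparison is a second culture state. Control traction can decline almost threefold from 80% coverage to closure, while inhibited cells keep an intermediate value. The cause is unknown, and other lines may differ. Spending every gel on closed sheets could yield a precise benchmark labelled "strengthening" for a treatment that lowers traction at 80%.

Replication at one coverage cannot expose this change of sign. Divide the gels among three independent experiments, each with three gels of four conditions: vehicle and inhibitor, at 80% and 100%. Average by gel and then by experiment, and estimate how ln(treated/control) differs between coverages. Inspect absolute traction to learn which group is responsible, and use both coverages when classifying the mutants.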